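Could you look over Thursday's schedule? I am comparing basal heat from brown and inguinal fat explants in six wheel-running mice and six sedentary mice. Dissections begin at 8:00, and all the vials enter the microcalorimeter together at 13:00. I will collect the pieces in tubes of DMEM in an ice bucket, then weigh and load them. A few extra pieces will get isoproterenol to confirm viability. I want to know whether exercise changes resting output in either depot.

The ice bucket is what needs changing. Hours of chilling depress basal heat in both depots, and brown fat can lose half even in preservation buffer, despite rewarming. Its isoproterenol-stimulated output survives, so your viability test would still pass.

Collect directly into 37 °C high-glucose DMEM supplemented with stabilized glutamine, HEPES and 1% albumin, and keep it warm, alternating runners with sedentary mice. Five hours fits the six-hour limit.

Modest losses remain possible, so harvest comparable tissue just before 13:00 and calculate each depot's held-to-fresh basal ratio with its confidence interval.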